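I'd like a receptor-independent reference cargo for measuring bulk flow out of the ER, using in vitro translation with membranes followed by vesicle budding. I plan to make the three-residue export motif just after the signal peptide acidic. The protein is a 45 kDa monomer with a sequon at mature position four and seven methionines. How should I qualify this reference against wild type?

Subtracting a reference works only if it lacks nothing but the process of interest. Disrupting one feature often disturbs another built from the same components, inflating the difference. Modellers meet this when they scramble a neural network's learned connections: they probably upset its stability as well, and so overestimate the value of the wiring.

Your acidic patch is the scramble, and glycosylation is what might be upset alongside it. If the glycan helps folding or export, you would underestimate bulk flow and overestimate the receptor's contribution.

Although wild type can be glycosylated right beside its receptor-binding motif, acidic residues between cleavage site and sequon can prevent this without affecting cleavage. The evidence across labs is inconsistent, so examine your own construct.

Replace the acceptor asparagine with glutamine in both proteins. Resolve all four proteinase K-protected products, with and without Endo H, letting the 26 kDa marker run off. A reference that shifts on digestion is glycosylated. If it stays with both standards, 2–3 kDa below wild type, confirm that glycan-free wild type still binds and is exported, then use the glycan-free pair.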